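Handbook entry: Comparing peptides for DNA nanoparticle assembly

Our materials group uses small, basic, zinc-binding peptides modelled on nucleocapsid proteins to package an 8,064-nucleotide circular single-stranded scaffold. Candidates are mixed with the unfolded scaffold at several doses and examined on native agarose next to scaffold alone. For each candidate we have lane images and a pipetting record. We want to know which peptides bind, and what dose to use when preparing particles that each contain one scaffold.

Do not choose the dose that holds all the DNA in the well, because this usually selects clumps of many scaffolds. A peptide that collapses a single circle can make it travel faster than bare scaffold, as the smaller size outweighs the added mass and lost charge.

1. Write down both concentration and ratio. Scaffold at 1 ng/µL contains about 3 µM nucleotide, and dividing this by the peptide concentration in µM gives nucleotides per peptide. Stay this dilute, because the same ratio can give single particles or clumps depending on concentration.

2. Inspect the scaffold alone. Note any linear contaminant, which favours aggregation and could be mistaken for a shifted band.

3. Prepare pH 7.4 buffer with 100 mM NaCl and 1 mM magnesium. Reducing the salt or omitting magnesium promotes clumping.

4. Add peptide at one per 40, 20, 15, 10, 8, 5 and 3 nucleotides. Include a mature NCp7 series as a reference. It should run fastest near one per 8–10 and smear with further protein.

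5. Hold at 37 °C for 30 minutes. Longer incubation allows fusion, while cold delays compaction as well as suppressing fusion.

6. Separate on a 25 cm gel of 1% agarose in 0.5× TBE, at 3 V/cm for 17–18 hours. The long run resolves nearby states. Stain afterwards so that dye does not disturb binding.

7. Read the entire lane. A leading band indicates compaction, a lagging band suggests coating, and a trailing smear or bright well suggests aggregation. Judge an unmoved band against neighbouring doses.

8. Remake promising and smeared mixtures with both components diluted equally. This should favour the leading band. Confirm separate particles by atomic force microscopy.

9. Select the dose giving the fastest discrete band without smearing. These expectations rest largely on one protein family, so determine each peptide's thresholds afresh and allow that some will never accelerate DNA.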